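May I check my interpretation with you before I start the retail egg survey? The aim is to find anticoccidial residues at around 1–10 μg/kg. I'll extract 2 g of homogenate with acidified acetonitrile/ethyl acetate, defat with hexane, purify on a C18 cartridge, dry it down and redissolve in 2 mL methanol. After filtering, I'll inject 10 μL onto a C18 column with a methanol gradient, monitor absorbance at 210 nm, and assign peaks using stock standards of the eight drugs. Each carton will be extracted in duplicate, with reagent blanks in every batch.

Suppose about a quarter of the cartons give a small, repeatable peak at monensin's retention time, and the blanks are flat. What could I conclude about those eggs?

A detector set to 210 nm responds to almost anything with double bonds or other ultraviolet-absorbing groups. Monensin is a saturated polyether acid with no useful chromophore, so it absorbs only weakly there. A concentrated stock may give a peak and a retention time without showing that residues would be visible.

Taking 2 g of egg into 2 mL gives 1–10 ng/mL at the target levels, even with complete recovery, so a 10 μL injection contains just 10–100 pg. Allowing a generous molar absorptivity of 1,000 and a peak volume of 0.2 mL, the upper amount gives roughly one millionth of an absorbance unit. That is well below detector noise, especially in a methanol gradient at this wavelength. A visible monensin peak would probably require milligrams per kilogram, hundreds to thousands of times the target range and implausible in a quarter of retail cartons.

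Egg constituents, by contrast, can readily supply such a peak. Unsaturated fatty acids, phospholipids and sterols are abundant, absorb at 210 nm and can elute late, as monensin does. Only a trace needs to survive the cleanup. Flat reagent blanks argue against laboratory contamination but contain no egg, and duplicates reproduce a matrix peak faithfully. With no monensin present at all, differences in feed or storage could produce exactly this pattern.

The peak would therefore most likely be a co-eluting egg component, and the cartons could not be called monensin-positive. Nor could those without a peak be called residue-free. The survey needs LC-MS/MS, with two transitions, ion-ratio confirmation, matrix-matched calibration and blank egg spiked at 1–10 μg/kg. Running such a spike through the present method beforehand should show no measurable increase over unspiked egg.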